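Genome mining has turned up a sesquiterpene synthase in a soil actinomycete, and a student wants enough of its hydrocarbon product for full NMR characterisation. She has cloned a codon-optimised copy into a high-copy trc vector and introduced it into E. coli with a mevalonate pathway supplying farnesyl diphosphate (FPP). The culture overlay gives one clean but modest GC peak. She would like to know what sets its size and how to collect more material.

The peak reflects product accumulated over the whole incubation. In a simple model, it forms at the rate

v = kcat × E × F / (Km + F),

where E is active synthase and F is the FPP concentration.

When supply outruns consumption, F rises. Once F is well above Km, the rate approaches kcat × E, and further precursor achieves almost nothing. FPP also inhibits mevalonate kinase, so the pathway slows towards the pace of its final step. Richer medium or stronger upstream expression is thus a poor first move. More synthase lifts the ceiling and probably eases the inhibition as well.

Her construct may look strong already, but trc can leave E limiting even with good codons at high copy. IPTG drives both modules together, so changing their balance calls for a change in the constructs.

First, she should give the synthase its own T7 promoter on a ColE1-type plasmid and use a DE3 host, which makes the required polymerase. The route to FPP belongs on a compatible p15A plasmid under the moderate lacUV5 promoter.

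Second, she should compare this with trc in the same background across several IPTG doses. On each of three days, she calculates titre as C × Vo / Va, where C is overlay concentration, Vo is overlay volume after evaporation and Va is aqueous volume. A roughly threefold rise is possible, but precedents are few and some enzymes gain little.

Third, she should check the model if she can. It predicts more soluble synthase, less FPP and more product together.

Finally, she can grow the better strain in quarter-filled flasks of Terrific Broth with 4% glycerol, under one-fifth volume of nonane, for 72 hours at 30°C after induction. Nonane is easier to strip off than dodecane. Drying the overlay, concentrating it under reduced pressure and eluting from silica with hexanes provides the NMR sample.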